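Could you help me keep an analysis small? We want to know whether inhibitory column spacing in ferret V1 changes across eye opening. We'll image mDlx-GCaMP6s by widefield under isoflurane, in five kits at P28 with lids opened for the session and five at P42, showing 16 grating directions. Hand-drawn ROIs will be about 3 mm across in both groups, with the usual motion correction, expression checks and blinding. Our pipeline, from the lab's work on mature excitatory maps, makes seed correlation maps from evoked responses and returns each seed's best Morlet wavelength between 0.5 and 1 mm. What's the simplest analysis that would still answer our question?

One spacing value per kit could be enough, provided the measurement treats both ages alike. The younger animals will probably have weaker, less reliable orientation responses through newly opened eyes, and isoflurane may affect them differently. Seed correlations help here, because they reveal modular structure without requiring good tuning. They can only reveal modules that exist, however, and work on mature excitatory maps does not establish that evoked inhibitory activity is modular at P28.

What would the pipeline return for a map with no columns? It always picks a winner between 0.5 and 1 mm, so the answer would look like a reasonable spacing. In a broadly correlated field, the strongest spatial feature is the ROI boundary, which could set that answer. Since all your ROIs are about 3 mm across, the false spacing could also be very consistent, and could differ significantly from true columns at P42. Blinding would not expose it.

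The smallest sound analysis therefore gives each kit two numbers, its average fitted wavelength and the same fit to a uniform map inside its ROI. Use a smooth decay for that null if your code subtracts the mean. Interpret the age difference as spacing only if both groups show repeating patches and differ from their nulls in a paired comparison. For a group that fails, report that evoked column spacing was not established.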